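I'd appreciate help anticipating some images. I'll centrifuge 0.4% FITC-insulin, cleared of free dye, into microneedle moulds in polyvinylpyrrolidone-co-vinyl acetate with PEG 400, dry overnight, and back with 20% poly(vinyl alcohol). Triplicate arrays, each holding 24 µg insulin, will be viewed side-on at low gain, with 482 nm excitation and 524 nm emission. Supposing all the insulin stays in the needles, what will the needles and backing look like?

I'll follow a labelled insulin molecule through the process. It is spun into a mould cavity, crowded together with polymer as the solvent leaves overnight, and finally immobilised. The wet poly(vinyl alcohol) briefly rehydrates the needle base and could let it move, but I'm supposing it stays in the needles. Its fluorescein is covalently attached and free dye has been removed, so the label should stay with it even if the protein partly unfolds.

Will it still shine once dry? Taking 0.4% as about 4 mg/mL gives roughly 0.7 mM insulin, rising to perhaps a few millimolar on drying. Crowding and a dry or mildly acidic environment can dim fluorescein, but they would have to extinguish nearly all the emission to hide 24 µg packed into tiny needles. Partial dimming is much more likely, which makes brightness an imperfect measure of concentration without concealing the location.

I also wonder whether anything else could glow green. Insulin's own fluorescence comes from tyrosine, which needs ultraviolet excitation and won't respond at 482 nm. None of the polymers has a strong visible chromophore. Their impurities may give a faint background, but rivalling this much fluorescein at low gain would probably take orders of magnitude more signal. An unlabelled array at the same settings would confirm that. Some light from the needles could scatter into the backing, though only as a weak nearby haze.

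I expect bright green needles, each showing its tapered outline, on a dark or nearly dark backing in all three arrays. The signal should end fairly sharply where the loaded polymer meets the poly(vinyl alcohol), perhaps with a slight halo and some variation from tip to base. A bright-field overlay will help show where the backing lies.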